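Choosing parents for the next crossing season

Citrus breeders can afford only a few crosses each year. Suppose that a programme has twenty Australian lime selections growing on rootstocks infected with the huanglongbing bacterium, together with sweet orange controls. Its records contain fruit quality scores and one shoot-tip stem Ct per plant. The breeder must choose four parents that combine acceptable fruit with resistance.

Most people would eliminate the stem-positive selections and rank the remainder by fruit. That can waste excellent parents. Probably because rootstocks supply bacteria and qPCR counts dead cells, tips can occasionally rival sweet orange readings while leaves remain negative and budwood transmits nothing.

Before ranking, test leaves repeatedly and graft apical budwood onto healthy sweet orange, testing recipients at 12 and 24 months. Finally, cut scions to 5 cm above the union and test regrowth after 30 days. Choose among selections negative in all three tests while controls turn positive. Field resistance still needs checking.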